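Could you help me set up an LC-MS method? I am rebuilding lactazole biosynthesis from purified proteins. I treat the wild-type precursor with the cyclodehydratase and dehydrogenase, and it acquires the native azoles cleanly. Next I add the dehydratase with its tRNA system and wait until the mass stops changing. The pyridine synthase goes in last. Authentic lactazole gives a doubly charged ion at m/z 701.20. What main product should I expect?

Most people would extract 701.20, reasoning that native azoles lead to native product. Here that finds only a minor component. Expect mainly Dha4-lactazole, which is 18 Da lighter, at m/z 692.20.

Preinstalled azoles do not block dehydration. With no pyridine synthase present, all five free serines react, including the one that normally survives. A product 18 Da too heavy dominates instead when dehydratase and synthase are added together after the azoles. Ring closure probably competes with slow dehydrations, although this is inferred from endpoints.

1. Measure an aliquot before adding the synthase. Five dehydrations remove about 90 Da from the azole intermediate, whereas the native four remove 72 Da.
2. Subtract the leader amide and 18.011 Da from that neutral mass to predict the macrocycle.
3. Extract 692.20, 701.20 and 710.21 with 0.1 m/z windows.
4. Extract the leader amide, and search ±100 m/z around the 4+ precursor for stalled intermediates.
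5. Locate the extra dehydration by MS/MS.

If you want native lactazole, add every enzyme at the start.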